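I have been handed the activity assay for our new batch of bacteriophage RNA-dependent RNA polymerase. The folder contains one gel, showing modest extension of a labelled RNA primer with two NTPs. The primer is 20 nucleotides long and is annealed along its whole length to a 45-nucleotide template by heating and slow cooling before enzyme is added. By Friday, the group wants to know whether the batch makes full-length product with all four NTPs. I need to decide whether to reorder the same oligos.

The usual approach is to give the primer enough matches for a stable duplex, and its flaw is that the protein sometimes decides which bases can pair. When a polymerase grips a template end and the primer overlaps it by only two or three bases, a match beyond the incoming nucleotide site can seat the primer badly. It may then work in a partial mix and fail when the NTP matching that site arrives, probably through competition.

My primer, though, has twenty base pairs formed before it meets the enzyme. It does not have to find a few exposed bases inside the active site. Duplex stability is the right criterion, and I have no reason to trim the overlap.

I will reorder the same oligos, confirm annealing on a native gel, and run a time course with all four NTPs beside no-enzyme and no-NTP controls. With the primer flush against the template's 3′ end, full extension adds 25 nucleotides. I will report the fraction of lane signal in the 45-nucleotide band.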